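A detector responds to some particular feature of its target, so forms without that feature can be present and go unrecorded.

**Metals in brain.** A very sensitive stain can leave a section blank although mass spectrometry finds silver or mercury in it. The stain develops only certain inorganic deposits, and the missed metal is probably in other chemical forms.

**Cuts in RNA.** One sequencing method captures only RNA ends bearing a single phosphate. In a *Bacillus* mutant, certain cuts leave hydroxyl ends, which become visible only after the cell trims off two nucleotides. The true cutting position looks empty.

In both, a blank reflects what the method can see.

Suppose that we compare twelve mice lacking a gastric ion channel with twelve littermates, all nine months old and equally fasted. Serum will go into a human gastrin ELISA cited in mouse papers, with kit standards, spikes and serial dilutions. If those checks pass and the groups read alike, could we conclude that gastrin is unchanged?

Again, a method proven on one form is being asked about another, and could overlook it.

| Detector | Known to see | May miss |
|---|---|---|
| Stain | Certain inorganic deposits | Other metal compounds |
| End capture | Monophosphate ends | Hydroxyl ends |
| Kit antibodies | Human gastrin | Mouse gastrin |

**Prediction.** A real rise could be reported as no change. Poor recognition is only one candidate cause, alongside low sensitivity and serum background, so the control must test the whole measurement.

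**What to learn.** Even a human kit published for mice can miss established hypergastrinaemia. Human spikes don't test mouse recognition, and a cross-reacting substance can dilute linearly. Before accepting a null:

- Run sera from about four mice known to have high gastrin and four matched normals.
- Require separation of roughly the expected size.
- If it is absent or strongly compressed, call the run uninformative and retest unthawed aliquots by mouse-validated radioimmunoassay.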